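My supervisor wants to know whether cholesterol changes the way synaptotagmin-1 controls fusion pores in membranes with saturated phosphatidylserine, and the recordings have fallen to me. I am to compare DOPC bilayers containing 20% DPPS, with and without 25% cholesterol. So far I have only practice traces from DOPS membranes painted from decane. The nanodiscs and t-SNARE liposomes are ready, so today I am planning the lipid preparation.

I must deliver both mixtures from water, because decane will not dissolve enough DPPS. Falling back on DOPS, or putting cholesterol in everything, would remove the packing barrier under investigation.

For each membrane, I will combine 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes and give it an hour under vacuum on the aperture. After adding buffer inside the cup, I will press on top to open the plugged hole, add cis buffer, and brush on pure decane to reseal it. The cholesterol mixture will need its own validation.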